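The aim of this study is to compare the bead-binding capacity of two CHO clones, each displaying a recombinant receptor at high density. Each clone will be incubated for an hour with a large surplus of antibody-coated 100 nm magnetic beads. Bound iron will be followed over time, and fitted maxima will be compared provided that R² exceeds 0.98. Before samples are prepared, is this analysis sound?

It needs amending, because neither fit quality nor surplus beads demonstrates saturation. Nanobead binding to human T cells and monocytes can plateau at half the attainable load or below, and either clone could likewise fall short.

Each clone will therefore also receive a doubled dose and, separately, be pelleted and reincubated with fresh beads. Identically handled parental cells will supply the background. If either addition increases specific iron, rounds will continue until it is constant, although their superiority to one dose- and time-matched incubation is unproven. Only loads that further beads fail to raise will be compared.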